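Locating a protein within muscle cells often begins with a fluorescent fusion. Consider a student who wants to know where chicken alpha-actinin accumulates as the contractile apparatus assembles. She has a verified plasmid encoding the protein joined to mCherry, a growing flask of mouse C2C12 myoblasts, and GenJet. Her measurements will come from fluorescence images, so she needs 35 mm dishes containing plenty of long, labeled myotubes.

The decisive choice is to deliver the DNA to an undisturbed, nearly confluent monolayer. Although the supplier recommends treating suspended cells and replating them, that route impairs myotube formation and yields little signal. Detachment and concentrated polymer may stress cells that must touch to fuse, but this explanation is unproven.

Grow the myoblasts to about 95% confluence. Allow 2 µg DNA and 8 µL GenJet to form complexes in 200 µL serum-free DMEM for 15 minutes at room temperature. Exchange the medium on the cells for a separate 200 µL of serum-free DMEM and add the mixture dropwise. After 20 minutes at 37°C, supply 2 mL warm growth medium. Wash with PBS 3.5 hours later and begin daily feeding with differentiation medium containing 2% horse serum and 1 µM insulin.

Support for this procedure is limited to a tagged myosin fragment. For alpha-actinin, therefore, confirm elongation in brightfield, verify the product by Western blot, and follow fluorescence through about a week to choose the imaging day.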